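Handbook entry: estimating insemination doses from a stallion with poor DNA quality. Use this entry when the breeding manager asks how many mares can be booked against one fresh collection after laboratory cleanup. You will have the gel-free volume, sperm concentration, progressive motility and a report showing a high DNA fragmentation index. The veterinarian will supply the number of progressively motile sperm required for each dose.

1. Extend a test portion 1:1, then add an equal volume of 60% iodixanol. The resulting 30% medium (1.163 g/ml) floats most intact sperm and lets damaged ones sink.
2. Stack 2 ml each of 40% iodixanol, this mixture and 20% iodixanol, from the bottom upward. Never omit the 30% level, because dead and fragmented cells also rest on 40% and would end up in your doses.
3. Spin for 20 minutes at 1,000 × g at room temperature to form the bands.
4. Lift off the mostly malformed surface cells, then recover the 20%/30% band. Only this band counts toward doses.
5. Measure its fragmentation against the raw semen, since experience with this procedure is limited.
6. Multiply band volume by concentration and progressively motile fraction, then divide by the required dose to get doses per tube. Such stallions may yield only a fifth of the sperm loaded, so discuss low-dose deep intrauterine insemination.
7. Keep bookings provisional, because whole-ejaculate processing and pregnancy rates are untested.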